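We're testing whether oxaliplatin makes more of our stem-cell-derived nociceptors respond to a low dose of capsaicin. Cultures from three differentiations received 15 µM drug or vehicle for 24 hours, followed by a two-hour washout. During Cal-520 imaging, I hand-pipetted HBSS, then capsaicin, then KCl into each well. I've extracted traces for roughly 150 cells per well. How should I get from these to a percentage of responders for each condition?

You pipetted liquid onto oxaliplatin-treated neurons, which can respond to that mechanical stimulus even after washout. Your HBSS control may therefore contain real signals. If about one cell in ten reacts, the usual mean plus three SD climbs to about a full response, hiding capsaicin responders and possibly reversing your result. A 99th percentile also lands among real signals, and sharing an inflated threshold undercounts both groups. Steps 2 and 3 below matter most.

1. Confirm that pipetting and acquisition settings matched and that traces recovered between additions. For each cell and addition, subtract the preceding baseline, about 10 seconds, from the smoothed peak over roughly 35 seconds. This is ΔF.

2. Before comparing conditions, pool HBSS values from vehicle wells across all differentiations. Fix one ceiling, C, above their noise and below clear capsaicin or KCl responses. If noise and responses overlap heavily, this approach is unsuitable.

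3. From all cells in each well, compute threshold = min(mean HBSS ΔF + 3 × SD of HBSS ΔF, C). Quiet wells keep their own threshold, while reactive wells stop at C.

4. Report the percentage whose capsaicin ΔF exceeds their well's threshold.

5. Separately report the percentage whose HBSS ΔF exceeds C. This is your measure of mechanical sensitivity.

6. Plot HBSS amplitudes and uncapped thresholds by condition. A high tail and frequent capping after oxaliplatin suggest real responses. Inspect the traces, because capping a technically noisy well creates false positives.

7. Rerun with other plausible values of C. The evidence comes from one culture system, and the formula may not be optimal.

8. Check specificity, since capsaicin delivery is mechanical too. Repeat the comparison among HBSS-negative cells, remembering that they are a selected population, and confirm with a TRPV1 antagonist.

For future plates, consider 5 µM oxaliplatin, or parallel wells with carbamazepine, which can suppress mechanical responses while sparing capsaicin responses.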